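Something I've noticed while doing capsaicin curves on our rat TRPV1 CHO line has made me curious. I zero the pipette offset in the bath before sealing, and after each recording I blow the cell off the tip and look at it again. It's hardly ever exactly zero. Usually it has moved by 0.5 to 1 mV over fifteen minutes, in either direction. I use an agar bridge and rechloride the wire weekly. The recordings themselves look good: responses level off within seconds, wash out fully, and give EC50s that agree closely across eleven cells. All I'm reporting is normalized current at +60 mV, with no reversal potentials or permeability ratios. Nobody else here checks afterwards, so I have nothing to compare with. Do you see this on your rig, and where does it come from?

I don't have a rig of my own, but 0.5 to 1 mV in fifteen minutes, in either direction, is normal for a healthy setup.

Most of it probably comes from the two silver/silver chloride electrodes. Their potentials depend on temperature, local chloride activity and the state of the coating, all of which wander slightly. The agar bridge shields the reference from solution changes, but does nothing for the pipette wire. Cell debris or bath solution in the tip can also alter the junction potential you originally zeroed.

At +60 mV, with reversal near zero, 1 mV is under 2% of the driving force. TRPV1's rectification adds a little, but the effect on your EC50s is negligible, so carry on as you are. If you start seeing more than about 2 to 3 mV regularly, rechloride the wires and replace the bridge.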